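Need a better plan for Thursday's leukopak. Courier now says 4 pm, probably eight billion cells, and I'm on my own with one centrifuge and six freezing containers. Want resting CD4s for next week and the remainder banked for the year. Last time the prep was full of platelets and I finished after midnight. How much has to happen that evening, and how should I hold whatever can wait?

Very little has to happen on Thursday. I'd hold the pak overnight and process it Friday morning, accepting a modest loss in recovery. Keep it sealed, flat and at controlled room temperature, or cold if the supplier ships and specifies it that way. Check the collection time first: if it was drawn Wednesday, freeze the bank on arrival. Otherwise, just count a sample, label vials and prepare media.

On Friday, skip Ficoll unless red cell or granulocyte contamination is heavy. Dilute in calcium-free PBS with 2% FBS and 1 to 2 mM EDTA. To remove platelets, wash two or three times at 120 to 200 g for 10 to 15 minutes at room temperature, brake off, aspirating because the pellets are loose.

Freezing space is your limit. Six standard containers hold 72 to 108 vials, so seven billion cells fit in 70 vials at 100 million per 1 mL. Use cold 90% FBS with 10% DMSO, fill one container at a time, and get each to minus 80°C promptly. Transfer to liquid nitrogen within a few days.

The remaining billion should give roughly 150 to 300 million CD4s by negative selection, before depleting CD25, CD69 and HLA-DR positive cells. Unless you need them Monday, freeze that portion too, borrowing a container if necessary, then thaw, isolate and rest them overnight before use.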